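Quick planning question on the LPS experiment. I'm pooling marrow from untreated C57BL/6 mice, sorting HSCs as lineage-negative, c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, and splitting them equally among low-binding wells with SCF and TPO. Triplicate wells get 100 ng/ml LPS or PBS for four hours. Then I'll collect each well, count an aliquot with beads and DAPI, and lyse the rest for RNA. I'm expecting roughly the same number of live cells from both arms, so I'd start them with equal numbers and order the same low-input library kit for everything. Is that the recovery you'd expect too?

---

For equal input to give unequal counts, LPS would have to change how many cells divide, die, come out of the well or get recognized by your counting gate within four hours.

Division is easy to set aside, since freshly sorted HSCs are mostly quiescent and generally need more than a day to complete their first division. Death seems unlikely to differ much either. HSCs can respond to LPS, but extracellular LPS at this dose should not kill them rapidly, especially with SCF and TPO present. Sorting also removes nearly all the mature myeloid cells that could supply a burst of damaging cytokines, and any sort stress is shared because you split one pool.

Collection is the step I'd think hardest about, because cells made sticky by activation would look like lost cells. But you have low-binding wells, no stroma and a short incubation, so I see little opportunity for selective retention. Then there is recognition. In mice given LPS, marker shifts and mobilization can distort apparent HSC numbers. Your donors are untreated, identity is fixed before exposure, and beads with DAPI don't depend on surface phenotype, so neither problem carries over.

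So yes, I'd expect about the same live recovery from both arms, with fairly high confidence, although both will probably fall below the sorter's nominal count through ordinary handling losses. Start with equal numbers and order the same low-input kit for everything.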